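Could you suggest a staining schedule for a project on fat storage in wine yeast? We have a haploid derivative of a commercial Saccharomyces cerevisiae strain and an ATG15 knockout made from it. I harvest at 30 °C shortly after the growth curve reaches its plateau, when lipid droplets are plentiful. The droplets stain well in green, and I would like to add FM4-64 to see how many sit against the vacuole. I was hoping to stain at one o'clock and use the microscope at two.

Start in the morning, because an hour is unlikely to be enough. In early stationary cells, FM4-64 takes around 3 hours to outline the vacuole, although growing cells manage in 30 minutes. Cells without Atg15, like those without Pep4, take longer again. A droplet beside a red structure could therefore be touching an endosome.

The support for these times is qualitative, and a wine background may behave differently, so spend a day calibrating both strains.

1. Clear some of each culture of cells, and use that liquid for all staining, washing and incubation.
2. Apply 2 µM dye for 5 minutes, rinse, and return the cells to 30 °C.
3. Look after 3, 4 and 5 hours. Record how often red rings match the vacuole in transmitted light and how often surface staining or dots persist.
4. Adopt the shortest dependable wait for each strain and count backwards from two o'clock. Also run the parent with the knockout's timing.

Waiting may never clear the knockout's stray signal. In that case, place its vacuoles by transmitted light and state what proportion stained incompletely.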